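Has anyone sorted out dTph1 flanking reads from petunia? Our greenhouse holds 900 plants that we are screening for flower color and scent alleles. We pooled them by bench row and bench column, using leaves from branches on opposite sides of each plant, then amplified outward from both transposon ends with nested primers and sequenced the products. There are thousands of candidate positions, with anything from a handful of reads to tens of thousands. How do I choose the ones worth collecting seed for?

Choose positions that show up in both branches of a plant, meaning one row pool and one column pool. Ranking by reads or demanding both flanks would throw away good alleles. With anchored PCR, the sequence at each junction strongly affects its yield, so a heritable insertion may be faint or visible from one side only. That same insertion will give broadly similar results wherever it is present. A somatic jump, meanwhile, can be abundant but should stay within one branch.

In practice, check for element sequence past the primer and merge the two orientations using dTph1's eight-base target duplication. Add their counts, treating a second flank as a bonus. Multiply by (average pool total / this pool's total). Use counts in unrelated pools to set a low noise threshold, and take sites passing it once on each axis. Do not insist on a twofold match, since tenfold gaps can occur.

Sites in every pool are ancestral, and those in several rows and columns need individual genotyping. I cannot say how strong the end bias is with your primers, so measure it among your two-axis calls. Then sow and genotype some offspring, making sure that sparse and one-flank calls are represented.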